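Preparing a sample can break its weakest associations, leaving no sign that they existed.

Splitting ribosomes by removing magnesium also loosens their RNA and sheds certain proteins. A genuine component then turns up far from its subunit in a separation, as though it never belonged.

Likewise, RNA–DNA hybrids at abruptly induced yeast genes can escape detection in purified DNA, probably because they don't survive purification. Crosslinking the cells first and capturing a hybrid-binding enzyme can reveal them.

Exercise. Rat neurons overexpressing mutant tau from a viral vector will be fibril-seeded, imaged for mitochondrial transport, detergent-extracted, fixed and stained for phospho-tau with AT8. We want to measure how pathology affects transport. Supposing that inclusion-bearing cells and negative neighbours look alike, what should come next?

Solution. Cells are again judged by what survives processing. Early tau pathology could be shed like those ribosomal proteins, putting affected cells among the controls and masking a deficit.

Extraction can hide seed-induced staining in P301S transgenic neurons, but results across labs conflict, and viral overexpression can raise AT8 without seeding. Therefore pilot seeded and unseeded cultures, fixed in 4% paraformaldehyde before permeabilisation. If both stain heavily, fixing first won't reveal an early class, so classify inclusions by MC1, pFTAA or extraction. If they separate, omit extraction and score early pathology separately. In either event, compare the neighbours' transport with that in unseeded tau-expressing cultures.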